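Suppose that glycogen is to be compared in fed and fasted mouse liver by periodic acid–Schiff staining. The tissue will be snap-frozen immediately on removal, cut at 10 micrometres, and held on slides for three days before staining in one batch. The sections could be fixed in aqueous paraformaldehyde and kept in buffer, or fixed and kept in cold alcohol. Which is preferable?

Breakdown of the stores after death is the familiar hazard, but immediate freezing deals with it.

The choice involves a customary preservative for a storage carbohydrate, and customs can fail when extended to substances that lack the property behind them. Amylopectin in Toxoplasma cysts is such a substance. Its granules are water-insoluble, and methanol fixation and storage at −20 °C reduce their fluorescence with this stain, for reasons unknown. They are better fixed for 30 minutes in 4% paraformaldehyde and stored in phosphate-buffered saline at 4 °C.

That aqueous route depends on a target that stays put in water. Here the target is glycogen itself, which can leach from thin sections during days in buffer. This is the very case for which alcohol fixation is recommended. Place the freshly cut sections directly in cold alcohol, keep them there, and stain the fed and fasted samples together.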